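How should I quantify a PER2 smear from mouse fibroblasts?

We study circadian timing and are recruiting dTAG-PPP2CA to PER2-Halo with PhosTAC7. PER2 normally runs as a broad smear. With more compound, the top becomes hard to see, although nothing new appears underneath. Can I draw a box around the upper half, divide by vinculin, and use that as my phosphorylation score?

That score would also fall if you simply had less PER2. Real conversion should move signal downward, and you see nothing accumulating there.

Box the complete smear and divide by vinculin to measure abundance. Judge phosphorylation independently, from migration against a lambda phosphatase sample or from a phospho-antibody signal divided by total PER2. Do this across your doses in three expression-matched lines: active phosphatase, the inactive H118Q mutant and dTAG only. You want a compound-induced change in phosphorylation confined to the first. If all three lose signal, the compound is depleting PER2.

Chloroalkanes linking HaloTag to dTAG can do exactly that. They make TFEB-Halo progressively fainter with dose and leave its mobility unchanged, even though PPP2CA strips TFEB within minutes when joined non-covalently through bromoTAG and dTAG. The reason is not established, and PhosTAC7 reportedly succeeds elsewhere, so tags and ligand must be checked substrate by substrate.

Should PER2 only fade, make PER2-bromoTAG and test BDPIC, initially at 100 nM for two hours, with the same three controls before trying another enzyme.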